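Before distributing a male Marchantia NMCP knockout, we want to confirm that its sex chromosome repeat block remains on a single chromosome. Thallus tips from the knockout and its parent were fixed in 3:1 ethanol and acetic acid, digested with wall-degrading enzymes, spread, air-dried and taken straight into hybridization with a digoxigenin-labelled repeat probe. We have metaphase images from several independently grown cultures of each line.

These spreads were fixed in ethanol and acetic acid and never met formaldehyde. In formaldehyde-fixed nuclei, an NMCP knockout can lose its FISH signal under conditions that suit wild type, which calls for starting at 0.1% and piloting both genotypes. Our fixative does not crosslink, so that concern does not apply and ordinary karyotype scoring will be used.

1. An analyst blind to genotype will select complete, well-separated metaphases using DAPI alone.
2. The analyst will count the chromosomes in each spread, expecting nine, and then overlay the probe channel.
3. The number of labelled chromosomes and the position of each signal will be recorded, including spreads with no signal.
4. Patterns will be tabulated by culture, with the parental slides serving as the hybridization control.

One labelled chromosome with the parental pattern will count as confirmation. A reproducibly missing or additional site, with normal parental slides, will be treated as a candidate deletion or rearrangement and followed up by sequencing. No change in fixation is required.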